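Nerves in the mouse tongue contain Schwann cells that make Aldh1l1, a protein best known from astrocytes. A gene-deletion line built on it therefore acts in those nerves too, and effects arising there may be assigned to the wrong glia.

Similarly, when rat fat stromal cells are reprogrammed towards myelin-forming cells, the marker O4 appears even in incompletely converted cells, making weak recipes look successful. In each case, the marker has more bearers than its original description listed.

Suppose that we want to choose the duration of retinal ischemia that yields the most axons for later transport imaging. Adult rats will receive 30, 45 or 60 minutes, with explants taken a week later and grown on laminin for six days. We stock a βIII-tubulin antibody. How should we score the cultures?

The choice could rest on one label applied across differently injured tissues. Wherever unintended cells share a label, conditions that favour them appear to favour the target.

| Role | Tongue | Reprogramming | Explant |
|---|---|---|---|
| Label | Aldh1l1 | O4 | βIII-tubulin |
| Target | Astrocytes | Converted cells | Axons |
| Also marked | Schwann cells | Partly converted cells | Migrating glia |

Scoring by area could thus select the duration that mobilises most glia and leave us short of axons.

Ischemia increases the exit of Müller cells and astrocytes from explants, and some express βIII-tubulin. Branched shape helps to score reprogramming, but shape alone won't do here, because elongated glial processes can pass for axons. Stain for the glial protein GFAP as well. Blind to duration, count tubulin-positive, GFAP-negative fibres crossing a line 200 µm from the edge, resolving overlaps in confocal sections. Average five to eight explants per retina and choose by those counts.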